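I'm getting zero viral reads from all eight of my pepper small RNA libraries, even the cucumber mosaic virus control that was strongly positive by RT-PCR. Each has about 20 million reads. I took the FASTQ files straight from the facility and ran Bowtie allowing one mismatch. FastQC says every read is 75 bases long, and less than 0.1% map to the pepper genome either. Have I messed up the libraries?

Your libraries are probably fine. It looks as though the adapters haven't been trimmed. Small RNAs are mostly 21 to 24 bases long, so each 75-base read continues into about 50 bases of adapter and whatever follows it. Bowtie aligns the whole read, so almost nothing can match either pepper or virus.

Ask the facility which kit was used and take the 3' adapter sequence from its manual. Run cutadapt with that sequence after -a, adding -m 18 -M 30 --discard-untrimmed. Check whether the kit adds random bases or UMIs. Some NEXTflex versions, for example, need four bases removed from each end after adapter trimming.

Try a million reads from the cucumber mosaic virus control first, which takes only minutes. Most should contain adapter, and the trimmed lengths should show peaks at 21 and 24, with plenty of miR159 and miR166. Then map with Bowtie using -v 1 against all three viral RNAs. Expect mainly 21 and 22 base reads from both strands, spread along the genome. Across your libraries, most of the nonviral reads should now map to pepper, provided you allow multiple hits.

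If cutadapt finds few adapters, you probably have the wrong sequence, and FastQC's overrepresented sequences should reveal the right one. If most reads are discarded as too short, you have adapter dimers and need to size-select the libraries again. A broad smear dominated by rRNA suggests degraded RNA and would justify fresh extractions. If pepper maps well but the virus doesn't, allow two mismatches and include references from subgroups IA, IB and II, since they differ enough to defeat strict mapping.

Once the control works, process all eight identically and run VirusDetect to look for other viruses. Be wary of a few cucumber mosaic virus reads in the other seven, because a strong positive can bleed into neighbouring libraries. Confirm those by RT-PCR.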